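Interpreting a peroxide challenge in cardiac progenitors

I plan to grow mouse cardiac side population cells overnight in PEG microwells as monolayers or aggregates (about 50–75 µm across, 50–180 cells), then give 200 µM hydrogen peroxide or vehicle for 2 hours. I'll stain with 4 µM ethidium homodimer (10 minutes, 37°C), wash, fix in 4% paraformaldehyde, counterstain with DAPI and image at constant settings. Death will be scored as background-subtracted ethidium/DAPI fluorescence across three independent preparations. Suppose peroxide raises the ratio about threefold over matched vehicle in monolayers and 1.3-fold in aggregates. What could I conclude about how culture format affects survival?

I'll start with the peroxide, which cells consume as it diffuses inward. Outer cells may shield inner ones, but that would be a real benefit of aggregation, provided cell numbers and medium volumes are comparable.

Next, could ethidium miss dead cells in the core? It has only 25–38 µm to travel. Even at a hindered diffusion coefficient of roughly 10 µm²/s, that takes a minute or two, and living cells exclude the dye, so they consume little on the way. Transport would need to be several times slower still to hide much death. Bound dye should largely survive washing and fixation, and dimming with depth mostly cancels against matched vehicle.

Washing could remove dead cells, but more readily from monolayers, which would understate the aggregates' advantage. Finally, I divide by vehicle. The increases are 2 and 0.3 times baseline, so aggregates would need nearly seven times the baseline death to conceal an equal increase. That is unlikely in such small overnight clusters and would show in the vehicle images.

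I would conclude that aggregation protects these cells against acute peroxide-induced death, measured as membrane failure at two hours. This does not distinguish shielding from intrinsic resistance or establish long-term survival.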